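A neuroanatomist would naturally expect one labelling recipe to work throughout the brain. Yet the dilute activating vector that lights up hippocampal neurons can leave Purkinje cells dark, probably because they need more copies to switch fluorescence on.

Likewise, a centrifuge speed that pellets clusters of the enzyme CaMKII alpha misses most beta clusters, which are probably smaller or less dense. A faster spin recovers them. Both methods turn "needs more" into "does nothing".

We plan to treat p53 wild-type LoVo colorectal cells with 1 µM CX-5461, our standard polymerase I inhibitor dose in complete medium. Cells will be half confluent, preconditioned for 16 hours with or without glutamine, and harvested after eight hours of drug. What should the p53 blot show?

One input must serve two conditions, so the less sensitive one may register nothing.

- The dose matches the vector dilution or spin speed.
- Fed cells match hippocampal neurons or alpha.
- Deprived cells match Purkinje cells or beta.

Expect p53 to rise only in fed cells, mimicking a downstream block. This direction is an observed, unexplained fact about glutamine withdrawal: 1 µM can fail even to reduce pre-rRNA, while the signalling proteins uL5 and uL18 are still synthesised.

About 10 µM can rescue both responses, though each line needs testing. Run vehicle, 1 and 10 µM in both media, assay pre-rRNA beside p53, and choose the lowest dose that changes both relative to that medium's vehicle.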